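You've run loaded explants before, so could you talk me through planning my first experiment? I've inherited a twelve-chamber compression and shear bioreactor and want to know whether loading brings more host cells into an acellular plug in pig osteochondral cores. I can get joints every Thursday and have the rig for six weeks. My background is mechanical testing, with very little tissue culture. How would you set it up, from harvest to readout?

I haven't run cultures myself, but I'd plan one practice week, then two runs of two weeks' loading, leaving a week spare. Compare loaded with unloaded cores, paired within at least three pigs per run.

Get unopened stifles and have a culture colleague supervise your first harvest. Cut 8 mm trochlear cores under cold saline, trim the bone to 4 mm, and press-fit plugs into 4 mm defects. Keep depth consistent, because breaching bone admits marrow cells.

Preculture for a week off the rig to reveal contamination. Use DMEM with 10% FBS, antibiotics and 50 µg/mL ascorbate-2-phosphate at 37°C and 5% CO2, feeding three times weekly.

Start with 10% compression, based on cartilage thickness, plus about 1 mm of sliding at 1 Hz for an hour daily, five days a week. Load six chambers and keep six as unloaded controls. Use the practice week to check sterility, plug retention and live/dead staining, reducing the load if it kills cells.

Fix, decalcify in EDTA and count DAPI-stained nuclei blind at several levels, separating surface cells from those inside the plug. Add Safranin O for matrix, and treat the pig as your replicate. Decalcification can take weeks, so process a practice core early to check that the plug survives sectioning.

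Grade cartilage surface erosion in the same vertical sections, against cores fixed at harvest. An eroding surface may release cells onto the plug, so sliding wear could pass for recruitment. That link is uncertain, especially under load, so check whether your counts rise with erosion.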